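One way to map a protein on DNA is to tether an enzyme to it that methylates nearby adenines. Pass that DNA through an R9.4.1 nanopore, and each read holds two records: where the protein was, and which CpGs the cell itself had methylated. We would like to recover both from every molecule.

The two marks sit close enough to affect the same stretch of current. Megalodon's all-context model reports both, yet loses much of its CpG accuracy when 6mA is nearby, precisely where your protein was. Hidden Markov model callers stay accurate there, even without modelling 6mA. So call CpGs with Nanopolish or nanoHiMe, score 6mA separately in roughly 50-base windows, and reunite the calls on each read. The evidence is limited to this chemistry and one Megalodon model, so check against bisulfite inside labelled regions as well as outside.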